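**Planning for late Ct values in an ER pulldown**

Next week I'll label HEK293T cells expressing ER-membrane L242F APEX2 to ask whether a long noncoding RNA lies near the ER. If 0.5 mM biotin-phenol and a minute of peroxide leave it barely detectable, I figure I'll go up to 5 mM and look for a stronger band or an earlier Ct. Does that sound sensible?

An earlier Ct obtained that way could make a distant RNA look ER-associated. In your system, 5 mM biotin-phenol boosts recovery but substantially boosts off-target RNA too. You're right that 0.5 mM is limiting, so raise the dose with biotin-aniline, which gives extra yield while off-target recovery stays close to where it was. You can also shorten the peroxide step with little loss. Next week, incubate with 5 mM biotin-aniline for half an hour at 37°C, add 1 mM peroxide for 10 seconds, and quench and extract right away.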